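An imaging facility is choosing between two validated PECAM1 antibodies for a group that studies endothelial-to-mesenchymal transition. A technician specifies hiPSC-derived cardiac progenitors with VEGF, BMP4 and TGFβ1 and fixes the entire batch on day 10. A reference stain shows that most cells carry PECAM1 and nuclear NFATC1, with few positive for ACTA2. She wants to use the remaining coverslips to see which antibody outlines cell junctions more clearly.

**1. When would this stain be insufficient?**

It cannot qualify living cells as later controls. Cells specified with BMP4 and TGFβ1 may become mesenchymal by day 16 without induction. Laboratories' experiences differ, so check any continuing cultures over time.

**2. Does that concern apply here?**

No. Every coverslip was fixed on day 10, so the cells have no opportunity to change identity.

**3. How should she proceed?**

She should accept the batch, titrate both antibodies alongside secondary-only controls, and choose the one with the better junctional signal relative to background.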